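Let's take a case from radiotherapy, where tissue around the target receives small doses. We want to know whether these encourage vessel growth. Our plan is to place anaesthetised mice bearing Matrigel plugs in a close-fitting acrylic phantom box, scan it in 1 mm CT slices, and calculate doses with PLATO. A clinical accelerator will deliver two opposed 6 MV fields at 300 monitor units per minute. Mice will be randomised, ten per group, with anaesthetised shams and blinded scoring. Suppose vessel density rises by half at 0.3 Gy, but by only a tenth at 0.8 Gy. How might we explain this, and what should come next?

We first ask whether the plugs received the doses we assigned. A mouse is small compared with the roughly 1.5 cm that a 6 MV beam needs to reach its maximum dose, so a plug just under the skin could be underdosed in open air. Here, the close-fitting acrylic supplies build-up and scatter, the opposed fields even out the dose with depth, and the calculation uses the scanned geometry. Any remaining error should affect both irradiated groups in similar proportion, so it could not reverse doses that differ almost threefold. A planning CT typically adds a few hundredths of a gray, which is also too little to change their order. Delivery takes roughly 6 and 16 seconds of beam time, leaving no meaningful difference in repair during exposure.

The shams account for anaesthesia, while randomisation and blinding protect the comparison. Matrigel plugs do vary, so with ten mice per group we would compare the two doses directly and report confidence intervals. A rise of a tenth may well be indistinguishable from no change.

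We can then consider why more radiation might give fewer vessels. Small doses can activate signals that promote endothelial survival and migration, including the VEGF pathway. As the dose rises, DNA damage, cell-cycle arrest and loss of dividing cells increasingly offset that stimulus. These opposing effects would produce a hump in the response, although three dose levels cannot locate its peak or establish its cause.

Our working explanation is therefore a biphasic response, with vessel growth encouraged near 0.3 Gy and the gain largely lost by 0.8 Gy. Next we should repeat the experiment at 0, 0.1, 0.3, 0.5, 0.8 and 1.5 Gy, measure perfusion and endothelial proliferation and death, and test whether blocking VEGF receptors removes the increase relative to equally treated shams.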